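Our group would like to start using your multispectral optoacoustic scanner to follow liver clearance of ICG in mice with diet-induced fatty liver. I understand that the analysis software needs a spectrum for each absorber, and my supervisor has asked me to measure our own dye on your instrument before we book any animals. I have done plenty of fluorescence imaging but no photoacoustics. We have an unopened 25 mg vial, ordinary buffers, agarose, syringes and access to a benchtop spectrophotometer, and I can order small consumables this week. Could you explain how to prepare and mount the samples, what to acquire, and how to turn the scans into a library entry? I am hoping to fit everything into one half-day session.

I'd measure ICG bound to albumin, in thin tubes inside a scattering phantom. Protein binding moves its peak from about 780 to 800 nm, so a spectrum in water would fit your mice poorly. Order bovine serum albumin (BSA), 20% Intralipid, India ink and clear, thin-walled straws about 3 mm across. Avoid narrow PTFE tubing, where ICG, at least in plain water, sticks to the wall and its spectrum shifts to the red.

The day before, dissolve 1.5% agarose in water, cool to about 50 °C and add 1 mL of Intralipid per 20 mL. Cast 2 cm cylinders in cut-off syringes, with two straws forming channels, then wrap and refrigerate. Prepare 4% BSA in PBS.

On the day, dissolve the 25 mg in 10 mL of water (about 3.2 mM), as salt promotes aggregation. Dilute to 100 µM in the BSA solution, then to 1.25, 2.5, 5 and 10 µM, keeping everything dark. Record absorbance against a BSA blank, using a shorter path for the strongest samples. Fill the straws without bubbles, seal them and wet the channels before inserting them. Allow an hour, while the phantom warms in the bath.

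Scan each sample beside a blank at the animal imaging temperature, from 680 to 900 nm in 5 nm steps, with about ten averages at three positions. Include ink at an absorbance near 1, and repeat the first sample to check for bleaching. Allow two hours.

Reconstruct with pulse energy correction and the speed of sound adjusted for sharp edges. Check the cross-sections even if the peak is at 800 nm, since wall-bound dye can peak there too. If ICG forms a ring while similarly absorbing ink looks filled, suspect sticking and try another plastic. Otherwise, average inside each straw and subtract the blank. Normalize and average the spectra whose shapes agree and whose amplitudes scale with concentration, then import the wavelength and value pairs, copying an existing entry's format. Test it by unmixing a scan you left out.

Expect a close match to your absorbance curve. If both ICG and ink deviate similarly, suspect energy calibration or attenuation in the phantom, and use the absorbance spectrum meanwhile. Mouse serum is an even closer match than BSA if you can get some.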